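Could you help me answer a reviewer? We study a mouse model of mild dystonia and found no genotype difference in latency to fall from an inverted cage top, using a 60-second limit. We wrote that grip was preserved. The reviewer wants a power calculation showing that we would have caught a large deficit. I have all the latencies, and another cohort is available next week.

A long latency arises either from vigorous climbing or from hanging motionless with hooked hind paws and a wrapped tail. Your power calculation would concern seconds on the grid, leaving considerable weakness possible.

Film next week's cohort and score movement, hooking and wrapping. Also suspend each mouse from a 3 mm rod above padding, three times for up to a minute. Note when it falls and whether it raises its hindquarters and travels. Reaching a support counts as success. Meanwhile, withdraw "grip was preserved" and explain that compensation or the cutoff could hide impairment.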